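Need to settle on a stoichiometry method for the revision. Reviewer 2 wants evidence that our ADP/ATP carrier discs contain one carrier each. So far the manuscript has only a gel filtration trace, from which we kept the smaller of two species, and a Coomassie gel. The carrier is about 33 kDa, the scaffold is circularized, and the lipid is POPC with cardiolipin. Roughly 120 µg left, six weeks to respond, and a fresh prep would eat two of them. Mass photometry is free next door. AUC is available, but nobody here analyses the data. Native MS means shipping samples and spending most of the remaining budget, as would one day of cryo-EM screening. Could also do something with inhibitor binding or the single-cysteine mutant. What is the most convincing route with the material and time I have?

I'd use densitometry backed by cysteine counting, and start a mutant prep now. Your smaller species could hold two carriers if the belt is tight, since a second copy displaces lipid and may make the disc more compact.

- Spend about 15 µg of the original sample on densitometry against standards of both proteins, expecting one carrier per two scaffolds for singles, provided empties were removed.
- Label separate portions of the mutant with biotin or a fluorophore, mix before assembly, and purify as before. Streptavidin should capture fluorescence only from discs containing multiple carriers. Measure labelling efficiency, test both species, and use deliberately overloaded discs and a biotin-free sample as controls.
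- Run mass photometry on your discs, matched empties and, if available, the larger species at 10 to 20 nM, using under a microgram each. Mass alone is not decisive, because singles and doubles can weigh about the same.

Reserve native MS for conflicting results. Inhibitor binding mainly reports folding, and I would skip AUC and cryo-EM.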